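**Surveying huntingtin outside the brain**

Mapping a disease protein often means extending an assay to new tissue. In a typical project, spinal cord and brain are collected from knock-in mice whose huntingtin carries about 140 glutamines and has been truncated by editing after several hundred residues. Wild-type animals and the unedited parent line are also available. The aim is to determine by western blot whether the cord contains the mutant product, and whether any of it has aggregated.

Antibody choice matters most. The long repeat makes the anti-polyglutamine antibody 1C2 seem ideal, yet it can miss exon 1-sized huntingtin expressed from the native locus, even though it works in sections and on other fragments. Use mEM48, which shows both the soluble species and aggregates.

1. Verify that the allele preserves the mEM48 epitope, just beyond the proline-rich region of human exon 1.
2. Select animals aged two to four months, since soluble signal shifts into aggregates with age.
3. Sonicate the tissue in RIPA buffer containing protease inhibitors, and load the whole lysate on a 4-12% or 4-20% Tris-glycine gel.
4. Include wild-type tissue, unedited knock-in tissue, and exon 1 transgenic brain with a similar repeat. The transgenic signal will be much stronger.
5. Transfer to nitrocellulose, since PVDF can lose the short protein while larger forms remain visible. Keep the stacking region, where aggregates lodge.
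6. Apply mEM48 at 1:50 initially, then titrate against positive and wild-type lysates, as preparations vary in strength.
7. Find the band that aligns with the transgenic control. Expect around 50 kDa here, nearly double the calculated mass. On 3-8% Tris-acetate, it can appear around 100 kDa.
8. Require its absence from wild type, because mouse IgG heavy chain also migrates at 50 kDa. Edited animals should keep the small band but lack full-length mutant huntingtin and its ladder of larger fragments.
9. Determine the truncation site by sequencing. Proteolysis or incomplete splicing can generate an exon 1-sized product from a much longer allele, and the predicted protein may never appear. Comigration does not map the fragment's end.

The evidence behind the antibody and membrane choices is narrow, comes from brain, and is not uniform across laboratories. Before calling spinal cord negative, confirm detection in brain from the same animals, and compare both antibodies and membranes on split samples.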